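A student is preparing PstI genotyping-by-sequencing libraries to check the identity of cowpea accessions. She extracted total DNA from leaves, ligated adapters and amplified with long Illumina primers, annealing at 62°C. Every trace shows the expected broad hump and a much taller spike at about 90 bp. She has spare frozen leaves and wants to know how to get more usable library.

**1. Why is it premature to call the spike primer dimer?**

Size does not establish origin. Long primers may partially anneal to multicopy organelle DNA and amplify a short product without ligated adapters. In common bean PstI libraries, a dominant 90 bp product most likely comes from mitochondrial DNA. That evidence covers one species, and mispriming is inferred, so cowpea needs checking.

**2. How can she find the source?**

She should take total, nuclear, mitochondrial, chloroplast and lambda DNA, plus water, through the same protocol. A spike with water or lambda implicates reagents. One confined to total and mitochondrial DNA implicates mitochondria.

**3. What should she change if it is mitochondrial?**

She should prevent its formation, because cleanup cannot undo competition during PCR. She suspends frozen, ground young leaf in 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol to release organelle DNA. After 10 minutes at 200 g, she extracts only the nuclear pellet. To destabilize partial matches, she runs about 24 cycles of 95°C and 72°C, 20 seconds each, with primers long enough to anneal at 72°C. She confirms that the spike has shrunk before gel-selecting 200 to 500 bp.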